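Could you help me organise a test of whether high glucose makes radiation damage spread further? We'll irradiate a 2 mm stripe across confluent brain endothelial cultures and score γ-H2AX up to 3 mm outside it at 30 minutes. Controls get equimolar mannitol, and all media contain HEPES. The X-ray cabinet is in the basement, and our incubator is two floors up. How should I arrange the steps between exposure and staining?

Osmolarity is the usual objection to glucose experiments, but your mannitol covers that. I'd think harder about the half hour when your response is developing under liquid that can slosh.

When cells pass a signal along by each releasing more of it, the messenger can build up in the still fluid just above them. Mixing might seem to help it travel, but probably thins it until the next cell fails to respond.

Your endothelium appears to run such a relay, using ATP and calcium, and a trip upstairs would stir it. Both groups could then show little distant damage, hiding a real effect of glucose.

Moving these cultures after partial irradiation can reduce bystander damage even 1.5–3 mm from the field. The evidence is limited, but carried dishes probably underestimate the undisturbed response. So add the sugars beforehand, put a 37 °C plate in the cabinet, and leave each dish on it, with no medium change, from exposure until you fix it there. If you must go upstairs, first compare carried and stationary dishes in both media at 30 minutes, each with matched shams.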